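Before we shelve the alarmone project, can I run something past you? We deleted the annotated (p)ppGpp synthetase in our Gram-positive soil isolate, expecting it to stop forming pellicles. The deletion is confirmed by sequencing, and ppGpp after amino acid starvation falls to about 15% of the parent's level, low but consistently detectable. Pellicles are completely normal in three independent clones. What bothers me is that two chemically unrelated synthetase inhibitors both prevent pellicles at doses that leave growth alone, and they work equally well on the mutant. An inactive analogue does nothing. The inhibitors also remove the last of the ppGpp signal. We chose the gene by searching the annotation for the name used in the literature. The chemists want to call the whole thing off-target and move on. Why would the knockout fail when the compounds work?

My best bet is a second synthetase that the compounds also inhibit. Your mutant still makes ppGpp, so something must be synthesising it, and that 15% could be enough for pellicles. Two unrelated inhibitors removing both the residual signal and the pellicles, with an inactive analogue doing neither, argues for keeping the project.

Many Gram-positives carry small alarmone synthetases alongside the long Rel enzyme. A name search easily misses them, because they appear as RelP, RelQ, SasA, SasB, YwaC, YjbM, GTP pyrophosphokinase or hypothetical protein. Also, Rel is usually the main hydrolase, so if that's what you deleted, basal alarmone in a pellicle could be normal or even raised despite the weak starvation response.

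I'd go in this order:

- Search the genome by sequence, which takes an afternoon. Use tblastn with B. subtilis Rel, RelP and RelQ, plus the Pfam RelA_SpoT domain against your predicted proteins. Actinobacteria can carry more divergent versions, and draft assemblies can hide genes at contig ends.
- Measure ppGpp, pppGpp and GTP under pellicle conditions in parent and mutant, with and without inhibitor. Alarmone and pellicles disappearing over similar doses would support the link.
- Delete the candidates singly and in combination until the signal is gone. Keep mutants with normal ppGpp, since a copy that adds little to the total pool can still control a phenotype. Evidence for that is mixed and it may not hold in your isolate, so check by scoring alarmone and pellicles separately in each. Loss of pellicles, restored by putting back an active synthetase but not a catalytically dead one, would be strong evidence.
- Test both compounds on the purified candidate enzymes to show direct inhibition.
- Treat every mutant with vehicle or inhibitor. The relevant one should resemble the treated parent and lose nothing further when treated, provided your assay could still detect a drop.

Strains with no alarmone often need added amino acids and readily pick up suppressors, so use supplemented medium, check growth and freeze clones early. If the deletions prove difficult, try CRISPRi or express an alarmone hydrolase to drain the pool whatever its source.

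The chemists would be right if a strain lacking every synthetase, with no detectable alarmone, still formed pellicles and the compounds still blocked them. In that case, the pellicle effect is off-target. The single knockout hasn't tested that yet.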